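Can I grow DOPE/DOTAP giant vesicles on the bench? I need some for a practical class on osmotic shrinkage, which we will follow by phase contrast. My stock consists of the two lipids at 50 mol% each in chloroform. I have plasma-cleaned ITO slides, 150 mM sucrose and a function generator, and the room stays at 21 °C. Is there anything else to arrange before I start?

Best answer: A quick verdict based on the lipid names would send you looking for a chiller you have no evident need for. Swelling near 3 °C matters when DOPE/DOTAP carries around 5 mol% aromatic dye, which encourages links between bilayers at room temperature and apparently keeps them from separating. Your stock contains no dye, and that equimolar pair remains lamellar from 4 to 60 °C. Go ahead at 21 °C, adjust the amplitude as you would for any charged film, and settle the vesicles in osmotically matched glucose for viewing.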